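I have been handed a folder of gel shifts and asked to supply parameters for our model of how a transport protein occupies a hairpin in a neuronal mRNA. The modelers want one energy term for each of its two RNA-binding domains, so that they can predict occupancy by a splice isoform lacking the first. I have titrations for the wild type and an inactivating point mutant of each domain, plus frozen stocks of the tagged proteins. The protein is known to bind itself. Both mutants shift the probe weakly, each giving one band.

Before fitting anything, I need to size these complexes across a range of protein concentrations. With a protein that binds itself, disabling a domain can produce a larger, slower complex even as affinity falls. Perhaps domains left without RNA stick to one another, though that is unproven. If my single bands are multimers, I would be passing assembly effects to the modelers as domain energies, and the isoform might not assemble that way at all.

To choose concentrations, I'll repeat the titrations side by side with trace hairpin, going from subnanomolar to micromolar protein. Low and high wild-type lanes will mark its complexes. The substitutions barely change protein mass, so a slower mutant band would be suspicious.

Charge and shape also move bands, which is why the decision rests on gel filtration. I'll run each variant with RNA below, near and above its midpoint, then immunoblot the fractions. A peak that stays put suggests a defined species, while one that elutes progressively earlier suggests multimerization.

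I need the hairpin alone, because RNA can elute as though heavier than it is. I also need each protein alone, to see whether assembly requires RNA. My subunit counts will be approximate, so doubtful ones go to light scattering.

Next I'll add increasing unlabeled hairpin to preformed complexes. A faster complex would suggest that surplus protein is moving onto the new RNA. Direct release of probe would settle little, since a 1:1 complex and a stable oligomer can both do that.

Where mutant and wild-type stoichiometries agree, the modelers get ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Elsewhere they get apparent Kd values and sizes, marked as unsuitable for energy terms. I can't even call those bounds, since avidity and protein sequestration pull in opposite directions. I'd then measure isolated domains or a deletion resembling the isoform, after confirming that they are monomeric.

Finally, I'll record the tags and buffer, because assembly in these preparations may differ from assembly in neurons.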